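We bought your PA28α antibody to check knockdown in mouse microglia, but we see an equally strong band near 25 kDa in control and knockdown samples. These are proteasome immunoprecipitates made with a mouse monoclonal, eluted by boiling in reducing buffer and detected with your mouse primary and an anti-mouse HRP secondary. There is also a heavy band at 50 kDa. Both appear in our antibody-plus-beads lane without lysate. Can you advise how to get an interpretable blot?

The 25 and 50 kDa bands are the light and heavy chains of your IP antibody, as your no-lysate lane confirms. The anti-mouse secondary detects both, and the light chain can hide PA28α at about 28 kDa, so this blot doesn't yet tell you whether the knockdown worked.

1. To check knockdown, blot 20 to 30 µg of input lysate on a 12% gel with your current antibodies and a loading control. This is also the better measurement, because an IP recovers only proteasome-bound PA28α.

2. For the IPs, switch to a secondary that preferentially recognises native mouse IgG, such as TrueBlot, and keep the samples fully reduced and boiled. An Fc-specific secondary also works here, leaving the 50 kDa band but clearing your region. Avoid light-chain-specific secondaries.

3. If background persists, use a rabbit PA28α primary with a cross-adsorbed anti-rabbit secondary, or a directly HRP-conjugated primary. You can also crosslink the IP antibody to the beads and elute with 0.1 M glycine at pH 2.5.

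Keep the no-lysate lane, and probe for a 20S subunit to confirm equal recovery. PA28 dissociates readily in salt, so if it appears in the input but not the IP, try brief, low-salt washes. If the control input shows no band either, please send us the image and antibody lot number.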